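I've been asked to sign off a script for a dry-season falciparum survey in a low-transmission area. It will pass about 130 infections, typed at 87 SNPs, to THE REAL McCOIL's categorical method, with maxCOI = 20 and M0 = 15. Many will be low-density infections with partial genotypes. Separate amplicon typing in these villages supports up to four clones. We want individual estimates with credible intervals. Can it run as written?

What catches my eye is that most of the allowed answers are ones nobody here considers possible. My instinct says the data will reject them. But that assumes each record is informative and the fitting behaves. When several unknowns lean on one another, or a search begins far from the truth, implausible values may survive.

In this script, allele frequencies and clone counts are estimated together, the chain begins at 15, and the partial genotypes offer little to pull on. I can't say which of those matters, and the cause hasn't been isolated. The known direction is upward, with intervals that miss the truth more often than they should. We could describe ordinary carriers as heavily superinfected.

So I'm wrong to think that a high maxCOI touches only heavily mixed samples. It can give a single clone with zero heterozygous calls an estimate near the cap, particularly with many missing or minor-allele calls.

I'll change maxCOI to 4 and M0 to 2, and tabulate missing, heterozygous and homozygous minor-allele fractions per sample. The support for tight caps comes from simulations where the true maximum was known, and I don't know ours for certain. I'll therefore also try 8 and 20 with different starts, rejecting jumps in homozygous samples but raising the cap if heterozygosity in those reaching four calls for it.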